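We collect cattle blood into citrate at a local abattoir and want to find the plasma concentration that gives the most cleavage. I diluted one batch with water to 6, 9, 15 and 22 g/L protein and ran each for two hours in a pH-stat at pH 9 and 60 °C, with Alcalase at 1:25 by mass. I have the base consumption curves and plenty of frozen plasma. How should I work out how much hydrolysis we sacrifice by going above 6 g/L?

Curves like yours arise from changing several things together, because water dilutes the salts and anticoagulant along with the protein. Plasma's small solutes can lower the degree of hydrolysis (DH) by a third to a half and imitate substrate inhibition. Even your 6 g/L run could be about a third low. Agreement with the 9 g/L run would not clear it, since both carry the same amount of solute per unit of enzyme.

Repeat the series with those solutes removed:

1. Set aside some untreated plasma. Dialyse the rest in the cold against distilled water, using tubing with a cutoff near 14 kDa.
2. Keep replacing the water until its conductivity remains close to that of fresh water, about 1 µS/cm.
3. Assay protein again, because its concentration shifts in the tubing. Base every dilution and Alcalase dose on the new figure.
4. Digest both preparations under your existing conditions, at least at 6 and 22 g/L.
5. Calculate DH (%) = 100 × V × N / (m × α × h). Here V is base volume in mL, N is its normality and m is protein in grams. For your conditions, α is 0.992 and h is 8.3 meq/g.

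Look first at the gap between preparations, which shows what dialysis gains you. Then compare slopes. A decline that vanishes after dialysis should not be attributed to protein concentration. Confirm the gap with a free amino group assay to help rule out titration artefacts. If peptide composition matters, also stop digests at a matched DH and compare size distributions, which can still differ with loading.

The expected size of the effect rests on one enzyme and one plasma source. Salts are only suspects, so add citrate back to dialysed plasma before blaming it. If production will use untreated plasma, choose your operating concentration from the untreated runs.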